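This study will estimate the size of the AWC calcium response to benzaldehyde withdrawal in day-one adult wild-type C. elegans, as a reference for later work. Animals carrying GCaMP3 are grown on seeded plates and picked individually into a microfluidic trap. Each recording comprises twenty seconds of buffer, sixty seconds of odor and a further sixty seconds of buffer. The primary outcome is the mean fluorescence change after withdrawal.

Recordings will be grouped by time off food, including time in the trap. For animals loaded directly from the lawn, we predict a mean (F − F₀)/F₀ near zero, where F₀ is baseline fluorescence. Feeding can suppress the whole detectable response, so pooling groups would distort the reference.

The reference will come from animals held without food for the shortest interval that proves reliable in a pilot. Because this dependence is not seen consistently across laboratories, we will verify it with at least ten fed and ten starved animals, each group compared with buffer-only switches.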